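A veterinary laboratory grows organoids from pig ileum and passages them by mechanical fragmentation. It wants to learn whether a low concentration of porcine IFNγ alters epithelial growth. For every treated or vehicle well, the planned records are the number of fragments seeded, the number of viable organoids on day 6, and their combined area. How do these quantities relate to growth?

Suppose F fragments establish with probability p and reach mean area a. Total area is A = F × p × a. With equal seeding,

A(IFNγ)/A(vehicle) = [p(IFNγ)/p(vehicle)] × [a(IFNγ)/a(vehicle)].

Only the second factor describes growth, and the first depends on when dosing begins. In mouse small-intestinal cultures, even 0.25 ng/mL pushes it below one when given just after fragmentation, whereas it stays near one after 90 minutes of recovery. This penalty arises from injury and cytokine acting together, so it appears only in the numerator and cannot cancel.

We must therefore remove it by design. Plate all fragments without cytokine, wait an equal interval such as 24 hours, count, and then dose. Stop after about four days, since five can deplete stem cells and introduce a further effect. Report p and a separately.

These timings come from limited mouse evidence and need checking in pig. Estimate p as viable organoids divided by fragments seeded, under immediate and delayed dosing with matched vehicles. If the delayed ratio remains below one, extend recovery or reduce the concentration.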